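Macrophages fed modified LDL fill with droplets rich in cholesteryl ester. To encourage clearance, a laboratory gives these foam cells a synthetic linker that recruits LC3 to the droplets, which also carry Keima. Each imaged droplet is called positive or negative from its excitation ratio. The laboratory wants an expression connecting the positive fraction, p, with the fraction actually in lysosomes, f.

Let lysosomal droplets score positive with probability s, and cytosolic ones with probability b. Then p = sf + b(1 − f), giving f = (p − b)/(s − b).

Equating p with f assumes s = 1 and b = 0. However, incoming lipid can weaken acidification, lowering s precisely where the linker works. Acid-clamped standards conceal this. Measure both probabilities per treatment, classifying droplets by LAMP1 enclosure, and use that classification alone if they converge.

Expelled droplets never enter f, so also check surface LAMP1 and released lipid. Whether cholesteryl ester behaves like triglyceride here needs these direct checks.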